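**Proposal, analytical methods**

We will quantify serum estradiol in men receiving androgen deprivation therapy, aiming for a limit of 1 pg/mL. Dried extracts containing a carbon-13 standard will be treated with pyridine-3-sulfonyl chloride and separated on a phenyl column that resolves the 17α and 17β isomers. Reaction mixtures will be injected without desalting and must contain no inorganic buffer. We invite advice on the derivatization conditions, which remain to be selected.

**Colleague's review**

Reviewers commonly ask about isomer interference, but your column answers that.

The undecided conditions matter more, because your target depends on a yield normally obtained with an ingredient you have ruled out. How well an alternative works depends on what it is paired with, and any deficit raises the quantification limit even while isotope ratios stay accurate.

The default here would be DMAP, which affords about 40% of the carbonate yield with this reagent. At equal noise, an attainable 1 pg/mL becomes 2.5, hiding differences among your most suppressed patients. It reaches about 70% with dansyl chloride and does work with an activated aryl fluoride, so the proposal should justify its base for this specific reagent.

Please specify quinuclidine free base in acetonitrile. It matches carbonate, though that evidence comes from a single laboratory. Provide enough to neutralize the HCl released, with one more equivalent for a hydrochloride reagent. Treat 60 °C for 15 minutes as provisional, and commit to comparing absolute product areas with carbonate controls, both desalted identically for that test, aiming for about 100%.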